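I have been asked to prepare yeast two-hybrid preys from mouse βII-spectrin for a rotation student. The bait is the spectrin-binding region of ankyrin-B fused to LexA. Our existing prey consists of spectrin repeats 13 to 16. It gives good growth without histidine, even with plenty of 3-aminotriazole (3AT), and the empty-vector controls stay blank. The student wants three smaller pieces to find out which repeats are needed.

With β-spectrin, my first question is whether the fragments could carry something that suppresses binding. That happens at the N-terminus, where the first helix of the second calponin-homology domain, CH2, can inhibit a nearby site. Every prey with an intact CH2 inherits the helix, so for that region I would include one that starts just after it.

This prey is repeats 13 to 16, however. It contains neither CH domain, and it already works under stringent selection. I have no hidden interaction to uncover, and starting inside a repeat would only risk spoiling its fold. Ordinary domain boundaries are right for this job.

I will make repeats 13–14, 14–15 and 15–16, taking the ends from a structural alignment so that each helical bundle stays complete. Overlapping pairs preserve every junction, in case the site straddles one. The student can plate them on a 3AT series beside the parent prey and the empty vectors, and check expression of any that fail. I can order the primers today.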